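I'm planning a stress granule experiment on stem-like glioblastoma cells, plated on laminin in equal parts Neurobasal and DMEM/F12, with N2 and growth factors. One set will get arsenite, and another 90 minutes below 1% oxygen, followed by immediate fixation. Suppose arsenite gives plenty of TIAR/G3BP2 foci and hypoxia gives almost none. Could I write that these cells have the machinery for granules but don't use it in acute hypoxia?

Best answer: Your positive control uses a different trigger from your test, and both run in a complex medium. Something in that medium can obstruct one route to a response while leaving another open. The control then works beautifully without telling you whether the test ever had a chance.

Both of your base media contain sodium pyruvate, giving a little under 0.4 mM in the mixture, and pyruvate can prevent hypoxia-induced granules in glioblastoma cells. It might do so as an antioxidant, but that's a hypothesis. Arsenite would validate your staining, yet you could still be crediting the cells with a property of their medium. All you could write is that few granules formed in this formulation.

To test the broader claim, rinse and move the cells to serum-free high-glucose DMEM, with glutamine but without pyruvate, roughly an hour before hypoxia. Under those conditions, one to two hours can turn most glioblastoma cells positive, though few lines have been examined. Keep your original medium as a comparison, and run normoxic controls throughout. Since the switch also withdraws N2 and growth factors, add a set in the new medium with 1 mM pyruvate. If granules appear after the switch but not in that set, you can attribute the suppression to pyruvate.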